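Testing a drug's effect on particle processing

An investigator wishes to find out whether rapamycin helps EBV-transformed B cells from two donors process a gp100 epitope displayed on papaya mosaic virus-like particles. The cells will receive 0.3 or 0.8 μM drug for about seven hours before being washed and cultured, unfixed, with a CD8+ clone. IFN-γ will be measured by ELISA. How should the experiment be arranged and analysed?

Design it around an expected decrease. Rapamycin-treated B cells of this kind elicit less IFN-γ after extensive washing, even with minimal peptide and normal early viability, uptake and surface MHC-I. The readout is probably suppressed generally, so particles alone cannot reveal processing.

For each donor's line, adjust minimal peptide and particles to similar, subsaturating responses, then test both with vehicle and at each drug concentration. Divide every response by its own vehicle value and compare the particle and peptide ratios directly. Count only a difference that uptake leaves unexplained as a possible processing effect.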